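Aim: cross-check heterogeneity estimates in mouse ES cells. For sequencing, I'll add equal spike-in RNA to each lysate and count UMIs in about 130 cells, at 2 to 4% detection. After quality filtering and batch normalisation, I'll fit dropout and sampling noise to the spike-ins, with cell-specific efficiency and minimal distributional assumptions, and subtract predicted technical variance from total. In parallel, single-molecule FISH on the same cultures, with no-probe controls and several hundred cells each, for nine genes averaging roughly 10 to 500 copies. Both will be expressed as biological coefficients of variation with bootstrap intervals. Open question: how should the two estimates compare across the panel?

Let's follow a transcript to the measurement. Its cell is dissociated, washed and held briefly before lysis or fixation. Stress-response transcripts can change in that time, but most messages last hours. We would need long, warm waits or a panel of rapidly responding genes to reshape the distributions, so with prompt handling both methods should see essentially the same population.

At lysis, our transcript must escape the cell and its bound proteins, whereas a spike-in arrives naked. Could we be counting that extra noise as biology? A constant difference in recovery largely cancels in a coefficient of variation, so what matters is variation between cells. As a rough illustration, an unmodelled 20% variation in recovery would raise a true CV of 0.50 to about 0.54. It would need to approach 50% to give 0.70, which is unlikely in readily lysed ES cells after quality filtering.

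Next, our molecule has about a 3% chance of being counted. Ten copies yield roughly 0.3 UMIs, giving a sampling CV squared near 3.3, while 500 copies yield 15 UMIs and about 0.07. The spike-ins experience this same sampling, so we can subtract it without much bias. However, with 130 cells, the remainder at ten copies is uncertain by roughly 0.4, comparable to the biological signal itself.

We should therefore expect the two estimates to agree broadly across the panel, mostly within their intervals, with no substantial systematic inflation from sequencing. Agreement should be closest for moderately and highly expressed genes. The weakest genes will have wide sequencing intervals, possibly reaching zero, and may fall on either side of the more precise FISH values.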